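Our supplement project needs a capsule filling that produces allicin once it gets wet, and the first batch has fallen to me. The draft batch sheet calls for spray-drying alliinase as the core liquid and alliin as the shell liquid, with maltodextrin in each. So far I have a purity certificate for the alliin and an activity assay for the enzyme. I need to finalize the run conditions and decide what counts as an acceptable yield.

The sheet seems written to keep heat off the enzyme, yet alliinase keeps nearly all its activity when gently dried in maltodextrin. I am more concerned about the second or so that it spends wet beside its substrate.

The Péclet number helps me picture this: Pe = κ/(8D), with κ the shrinkage rate of the squared droplet diameter and D the diffusion coefficient. Bulky alliinase has a high Pe and collects at the surface, which sets first. Alliin has a low Pe and diffuses toward the wet center. Putting enzyme there invites early conversion and sacrifices over a fifth of the yield. The mechanism is inferred, but I am reversing the sheet: alliin goes in the core feed and alliinase in the shell feed.

Each feed gets 3% maltodextrin at 2.5 mL/min, with a 120 °C inlet and an outlet of 50 °C at most. I will use alliin at 2% of carrier mass and enzyme at a tenth of the alliin mass.

I will assay an hour after dissolving. The ceiling is 0.46 mg allicin per mg alliin, and a pass means matching an equivalent blend of separately dried ingredients.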